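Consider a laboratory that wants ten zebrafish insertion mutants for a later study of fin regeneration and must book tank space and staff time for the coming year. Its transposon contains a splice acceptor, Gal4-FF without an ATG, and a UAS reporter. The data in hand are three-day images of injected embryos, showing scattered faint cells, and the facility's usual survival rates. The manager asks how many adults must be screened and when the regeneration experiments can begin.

Such images arise when the transposon lands in frame within an expressed gene and the resulting Gal4 fusion activates the reporter. Brightness thus reflects activator strength as well as integration. Gal4-FF fusions probably often fall below detection, and a small screen can yield no lines. Booking tanks from a standard recovery rate could therefore leave the regeneration study without fish.

Settle the vector first. Make Gal4-VP16 the default, since its overexpression toxicity has not been evident in trap fusions. The evidence is confined to one backbone, so inject both versions at about 25 pg, with and without 25 pg of transposase mRNA, and image identically at three days. Require dark controls and, with transposase, fluorescence in nearly all embryos and bright expression in 20–30%. Reject a dimmer vector, because extra tanks may not rescue it.

For Gal4-VP16 founders raised from the brightest 20–30%, divide the lines wanted by 0.15. Ten lines need about 67 screened adults, plus an allowance for rearing losses and incomplete knockouts. Update the rate from early crosses, and schedule regeneration work after wild-type transcript has been measured in homozygotes.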